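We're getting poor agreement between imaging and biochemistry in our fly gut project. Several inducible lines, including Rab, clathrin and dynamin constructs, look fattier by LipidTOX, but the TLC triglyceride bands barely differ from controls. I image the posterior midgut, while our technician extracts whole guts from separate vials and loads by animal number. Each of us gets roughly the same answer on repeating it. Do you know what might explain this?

Most likely you're both right, and a posterior midgut increase is being diluted by the rest of the gut. Image whole guts, then run TLC on posterior segments from the same vials.

- Loading by animal number can hide an increase if induced guts are smaller. Normalise to protein or phospholipid.
- Attached fat body can swamp gut triglyceride, so clean the guts carefully and check that bands fall within a standard curve.
- Separate vials can differ in crowding, stage, feeding and induction time. Split one cohort between both assays. In larvae, harvest the dynamin line at about 6 hours, as its extra droplets largely disappear by 24. The other lines' timing may differ.
- Larger or clustered droplets can look fattier without containing more lipid. Measure total droplet volume per cell, blind, at fixed settings.

If matched segments still disagree, check the sterol ester band, since LipidTOX stains those too.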